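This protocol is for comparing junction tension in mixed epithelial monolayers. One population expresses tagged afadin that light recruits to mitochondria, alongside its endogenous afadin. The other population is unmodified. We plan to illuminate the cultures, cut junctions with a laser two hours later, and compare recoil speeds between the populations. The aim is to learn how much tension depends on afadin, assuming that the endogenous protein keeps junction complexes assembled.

Most people would first divide recoil in tagged cells by recoil next door. That ratio understates the effect if both change together. In fly wings, sequestering tagged Dishevelled releases Prickle despite untagged protein, including in distal neighbors. Afadin might do likewise, and whatever the mechanism, an affected cell is a poor reference.

1. Sequester quickly, then fix immediately and an hour later. Prickle's release fades within an hour of Dishevelled cleavage and is absent from nulls, so late samples and knockouts can mislead.
2. Stain several partners, such as nectin, ZO-1 and alpha-catenin, because partners can respond differently.
3. Include dark, light-only and illuminated trap-without-target cultures to reveal effects of the procedure itself.
4. Measure cytoplasm in a fixed-size circle avoiding membranes, inside patches and cell by cell outward. Average each position per culture, keeping sides separate to expose one-sided spread.
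5. If partners move, stop counting endogenous afadin as protection.
6. Measure recoil at both early times. If neighbors respond, take reference junctions from beyond the affected rows or from separate monolayers.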